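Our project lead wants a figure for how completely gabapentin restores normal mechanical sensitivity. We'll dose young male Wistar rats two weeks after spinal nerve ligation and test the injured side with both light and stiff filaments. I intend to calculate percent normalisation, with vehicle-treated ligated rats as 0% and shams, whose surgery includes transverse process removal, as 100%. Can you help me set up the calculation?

Your 100% anchor matters most. At this stage, at least some of these shams are hyperalgesic to stiff filaments, even though their thresholds and paw loading pass for normal. If yours are, the distance to "normal" shrinks and the drug looks more complete than it is. This doesn't turn out the same in every laboratory, so measure it with naive rats of the same age, giving vehicle to both control groups.

Test everyone before surgery and after dosing. From coded recordings that hide the back, rate reactions between 0 (none) and 4 (licking or biting). One serviceable summary is the area under the score-force curve above both the preoperative threshold force and a score of 1.2. Subtract the baseline area, and leave negative changes negative, because zeroing them inflates even the naive mean.

Using group mean changes, calculate:

Percent normalisation = 100 × (ligated vehicle − ligated drug) / (ligated vehicle − naive).

Show sham minus naive beside it with a confidence interval, since a nonsignificant gap alone doesn't demonstrate recovery. Give your lead the naive-anchored percentage, and call the sham-anchored version "return to surgical control level".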